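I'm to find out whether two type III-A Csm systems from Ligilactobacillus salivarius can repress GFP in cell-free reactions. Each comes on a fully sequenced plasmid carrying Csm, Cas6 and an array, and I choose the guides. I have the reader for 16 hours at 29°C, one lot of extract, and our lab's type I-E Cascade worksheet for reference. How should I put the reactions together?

The obvious fear with operons this long is a cloning mutation, but the sequencing disposes of that.

I'm less sure how much to borrow from a worksheet written for a different machine, particularly the order of addition. Making one component ahead of time gives it longer to assemble, but also means testing it in an older reaction. A schedule that helps one system therefore needn't help another.

Here I'd be tempted to express Csm before adding the reporter, since a three-hour lead strengthens Cascade repression. I couldn't have deduced what that does to these Csm complexes, but it can abolish their repression. Nobody knows why. Perhaps Cascade only has to sit on DNA, while Csm must keep up with fresh transcripts in aging extract, but that's untested. I could end up reporting two working systems as dead.

So everything goes in at time zero: 1 nM Csm plasmid, 0.5 nM reporter and, for T7 expression, 0.2 nM polymerase plasmid with 0.5 mM IPTG. I'll aim several guides early in the transcript, avoiding flanks that pair with the crRNA tag. The evidence on position is thin, but an active complex may show nothing at a late site. With nontargeting and template-strand controls alongside, I'll split each 12 µL reaction into two 5 µL wells and start reading at once.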